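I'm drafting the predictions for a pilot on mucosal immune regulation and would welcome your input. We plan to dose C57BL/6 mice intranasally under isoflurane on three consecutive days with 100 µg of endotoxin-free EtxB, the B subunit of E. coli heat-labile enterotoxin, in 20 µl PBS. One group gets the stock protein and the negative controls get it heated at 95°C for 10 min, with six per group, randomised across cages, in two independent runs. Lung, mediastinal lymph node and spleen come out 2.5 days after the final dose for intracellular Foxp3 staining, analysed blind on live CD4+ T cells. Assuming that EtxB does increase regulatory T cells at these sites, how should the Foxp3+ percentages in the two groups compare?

The stock EtxB group should have a higher percentage of Foxp3+ cells among live CD4+ T cells than the heated-protein group. I would expect a modest rise, roughly a few percentage points, and it need not be equal in lung, node and spleen.

The comparison would mislead if the heated protein kept its activity or raised regulatory T cells by itself. EtxB is unusually stable, but its immunomodulatory activity depends on the folded pentamer binding GM1, and ten minutes at 95°C is well beyond what that pentamer tolerates. Any fraction that refolded would narrow the gap, and much of the dose would have to recover to erase it. The denatured protein is still a foreign antigen, but both groups receive the same amount, there is no endotoxin to survive the heating, and the few antigen-specific cells responding within about five days should barely move the total Foxp3+ percentage.

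Heated EtxB is therefore a suitable negative control, and you can predict higher Foxp3+ frequencies with the stock protein at all three sites.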